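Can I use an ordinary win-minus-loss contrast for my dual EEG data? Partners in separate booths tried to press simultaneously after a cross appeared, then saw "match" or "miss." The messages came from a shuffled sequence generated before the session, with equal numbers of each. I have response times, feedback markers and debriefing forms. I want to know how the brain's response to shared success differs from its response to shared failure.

Yes, the ordinary contrast suits your question.

These games run into trouble when wins are earned under the (RT1 + RT2)/8 rule and then read as evidence of coordination. Two people reacting at full speed often meet that margin without attending to each other. In that setting, it makes sense to narrow the margin for quick presses and warn players that speed makes the game harder.

Your outcomes were fixed before anyone pressed. Racing could not earn an extra match, and you are studying the response to the message. A speed penalty would have nothing to correct.

Cut epochs around feedback onset, apply your usual baseline correction and artifact rejection, and average matches and misses separately. Test their difference with participants nested within pairs. Describe the feedback as predetermined, and do not report the match rate as performance.

Results from such games are not uniform across laboratories, so check that yours worked as intended. In particular, read the debriefing forms to see whether participants believed the messages.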